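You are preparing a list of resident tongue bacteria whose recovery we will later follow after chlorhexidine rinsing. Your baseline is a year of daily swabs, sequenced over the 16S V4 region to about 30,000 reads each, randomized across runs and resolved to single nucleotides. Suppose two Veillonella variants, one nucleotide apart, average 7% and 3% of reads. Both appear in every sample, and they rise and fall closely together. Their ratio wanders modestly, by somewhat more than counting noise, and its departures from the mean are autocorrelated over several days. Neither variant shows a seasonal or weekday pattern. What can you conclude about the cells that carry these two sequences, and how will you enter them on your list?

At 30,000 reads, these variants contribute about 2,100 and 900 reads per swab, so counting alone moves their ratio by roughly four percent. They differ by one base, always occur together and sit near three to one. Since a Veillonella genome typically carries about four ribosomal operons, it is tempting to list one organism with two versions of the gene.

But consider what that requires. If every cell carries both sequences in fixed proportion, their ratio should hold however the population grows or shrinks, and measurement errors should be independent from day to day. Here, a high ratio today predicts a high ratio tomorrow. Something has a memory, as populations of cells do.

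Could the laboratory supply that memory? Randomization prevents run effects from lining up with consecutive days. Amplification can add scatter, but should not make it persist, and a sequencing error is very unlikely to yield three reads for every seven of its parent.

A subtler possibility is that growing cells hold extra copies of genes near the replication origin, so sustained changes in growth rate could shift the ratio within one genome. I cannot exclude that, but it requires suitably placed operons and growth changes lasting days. Even if changing populations supply the memory, does each sequence belong to a different organism? Imagine one strain carrying the variants three to one and another carrying them two to two. A mixture of four parts to one gives exactly seven to three, and slow shifts in that mixture give a wandering ratio. Yet every cell carries both sequences. Two relatives with one variant each could produce the same record, so these counts cannot tell us who carries what.

Whole genomes address that directly, and oral bacteria are well represented among them. I would search both sequences against complete Veillonella genomes, since draft assemblies often collapse ribosomal copies. Exact matches at separate loci in one genome would show that they can share a cell. Finding none would be weak evidence, because the resident strain may be unsequenced.

For now, enter one provisional Veillonella group with both variant counts retained and the number of organisms unresolved. Run the genome search before finalizing the list. If one genome holds both, keep the single entry, noting that several strains may contribute. Otherwise, leave it unresolved until isolates from this tongue are sequenced. I am confident that the drift alone does not justify listing two organisms.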